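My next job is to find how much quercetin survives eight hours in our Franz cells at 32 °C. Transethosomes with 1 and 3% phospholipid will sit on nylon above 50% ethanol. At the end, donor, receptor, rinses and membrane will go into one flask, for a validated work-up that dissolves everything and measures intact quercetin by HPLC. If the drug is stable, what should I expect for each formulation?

Different lipid loads on a porous support give me pause, because a support can trap unequal shares of different samples. Nylon can hold quercetin and delay its arrival from lipid-rich vesicles, probably by associating with them. If I were ranking release rates from the receptor alone, I might get the order backwards.

But that error depends on where the drug is, and I am adding all the locations together. Whatever the nylon holds enters the flask when the disc dissolves. Trapping may well occur, but it can't change the sum.

I expect close to 100% of the dose for both formulations, within assay error, and I'll run it on nylon as planned.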